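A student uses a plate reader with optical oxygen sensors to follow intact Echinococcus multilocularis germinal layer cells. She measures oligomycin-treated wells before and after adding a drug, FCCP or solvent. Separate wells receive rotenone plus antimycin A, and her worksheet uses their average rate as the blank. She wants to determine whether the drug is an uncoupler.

**What produces the signal in her blank?** Living cells do, possibly including their mitochondria. One laboratory's evidence suggests that these cells can resist both inhibitors while remaining responsive to FCCP.

**Should she subtract it?** She should do so only if the inhibitors lower respiration to a clear plateau relative to solvent. If stocks that inhibit mammalian cells do nothing here, subtraction removes genuine mitochondrial activity.

**How should she then assess the drug?** She should divide each well's increase by its own pre-addition rate, compare with both controls, and confirm depolarization using TMRE.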